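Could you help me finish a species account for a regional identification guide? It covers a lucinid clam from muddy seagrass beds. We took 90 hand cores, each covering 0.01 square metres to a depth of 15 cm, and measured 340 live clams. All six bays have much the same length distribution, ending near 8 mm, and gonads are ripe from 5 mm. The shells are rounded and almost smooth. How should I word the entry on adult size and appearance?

Dig deeper and wider before writing it. Clams can keep growing and changing shape after they first breed, and your bays may agree simply because they share a corer. Larger individuals could be deeper, rare or patchy.

Your most useful step is to excavate broad plots well below 15 cm and sieve each layer separately. Search old dredge collections too, including lots under other names. Tabulate lengths by gear, depth and area.

Finding none in area A puts the 95% upper density limit near 3/A. Your 0.9 square metres therefore allow about three large clams per square metre, more if they cluster, and say nothing about deeper mud.

Plot height/length against length to see whether shape is still changing. Match any larger shells to yours by larval shell or DNA.

This concern comes from a few field observations on thyasirids, so your clam may really be small. The same ceiling in the excavations would support that. Meanwhile, write: "To 8 mm in shallow cores, ripe from 5 mm; full-grown size and form unconfirmed."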